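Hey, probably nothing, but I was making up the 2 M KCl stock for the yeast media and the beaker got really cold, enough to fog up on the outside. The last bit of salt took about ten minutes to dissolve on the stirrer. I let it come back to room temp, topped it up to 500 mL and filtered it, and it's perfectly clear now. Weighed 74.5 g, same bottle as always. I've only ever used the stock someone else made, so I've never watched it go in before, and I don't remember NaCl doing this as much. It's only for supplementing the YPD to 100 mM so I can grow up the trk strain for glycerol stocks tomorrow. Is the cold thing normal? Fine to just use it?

Yes, the cold is completely normal, and the stock is fine to use.

KCl absorbs heat as it dissolves, about 17 kJ per mole compared with about 4 for NaCl, so you're right that NaCl does it much less. At your concentration, that's enough to cool the water by roughly 10°C and fog the beaker. The cooling also slows dissolving, so ten minutes for the last bit is unremarkable.

Your numbers are right too: 74.5 g is one mole, which makes 2 M in 500 mL. Letting it warm up before topping up was the right way to get an accurate volume.

For tomorrow:

1. Add 5 mL of stock to 95 mL of YPD for 100 mM, or 250 µL to 4.75 mL for a single tube. As long as you used a 0.2 µm filter and a sterile bottle, it can go straight into sterile medium.
2. Inoculate from a single colony and shake at 30°C overnight, or a little longer if it's still thin. If the strain carries a plasmid, use selective medium with the same KCl instead.
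3. Mix the culture 1:1 with sterile 30% glycerol, for 15% final, and freeze at −80°C.

It's worth writing "needs 100 mM KCl" on the vials, so whoever revives them uses supplemented plates. The KCl stock will keep for months, tightly capped at room temperature.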